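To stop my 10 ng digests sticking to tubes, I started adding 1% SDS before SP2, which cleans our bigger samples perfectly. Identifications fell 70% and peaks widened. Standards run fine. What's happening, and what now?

My best bet is SDS carrying through SP2, which tolerates less as peptide input falls: about 0.1% at 10 ng. Traces broaden peaks and suppress ionisation, and you probably inject much more of each eluate than with your bigger samples. Bead losses may contribute, but wouldn't widen peaks.

If you use a trap, replace the SDS with 0.01 to 0.1% polyethylene glycol (equal parts PEG 200, 400, 600, 3000, 4000 and 8000) before SP2. It can offset losses, probably by limiting sticking. Traces remain, so pilot it against PEG-free aliquots.

If the digests are otherwise clean, you can instead use 0.015% dodecyl maltoside in low-bind tubes, skip SP2, acidify and inject, ideally through a trap.

To confirm, take a 1% SDS blank through SP2 and add 10 ng of standard to the eluate. Broad, weak peaks implicate SDS. Poor recovery of a separate, SDS-free 10 ng standard through SP2 shows bead losses.

For samples already containing SDS, try extra acetonitrile washes or, failing that, potassium chloride precipitation and desalting. Test on a spare first, as both can cost peptide.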